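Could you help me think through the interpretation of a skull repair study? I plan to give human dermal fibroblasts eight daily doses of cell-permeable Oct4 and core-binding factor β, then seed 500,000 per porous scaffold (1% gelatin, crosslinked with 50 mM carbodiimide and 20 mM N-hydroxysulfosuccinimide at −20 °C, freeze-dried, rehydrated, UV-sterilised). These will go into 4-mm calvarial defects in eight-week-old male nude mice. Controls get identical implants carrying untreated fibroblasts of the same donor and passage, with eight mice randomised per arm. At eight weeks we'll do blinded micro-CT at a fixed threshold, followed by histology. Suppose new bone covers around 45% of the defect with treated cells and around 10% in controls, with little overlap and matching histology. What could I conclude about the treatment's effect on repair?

Let's follow everything that goes into the defect, starting with the gelatin. It offers a degradable, adhesive surface along which host bone can grow from the margins and dura. However, both arms get the same scaffold, and with untreated cells it yields only about 10% coverage. To explain another 35 points, it would have to behave very differently with treated cells, which would itself be a treatment effect.

Next we have the crosslinkers. No wash is listed, and freeze-drying won't remove their residues, so could these harm the cells? Carbodiimide and activated esters hydrolyse in water, and rehydration and seeding dilute the soluble products. Rinsing is sensible, but any remaining toxicity, like any UV alteration of the gelatin, is shared and unlikely to create a more than fourfold advantage.

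Finally, the proteins reach only one arm, so could carryover stimulate the host directly? We would be transferring small amounts of short-lived, mostly intracellular protein, which makes this much less plausible than a change in the fibroblasts after eight doses. Nor is the scan likely to be showing merely mineralised gelatin, since histology confirms bone.

We can conclude that pretreating these fibroblasts with Oct4 and core-binding factor β substantially improves calvarial repair at eight weeks over untreated fibroblasts, from about 10% to 45% coverage. That is partial repair, shown for this donor, scaffold and mouse model. Whether the human cells built the bone or prompted host cells to do so would need human-specific staining alongside osteoblast markers, but the benefit stands either way.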